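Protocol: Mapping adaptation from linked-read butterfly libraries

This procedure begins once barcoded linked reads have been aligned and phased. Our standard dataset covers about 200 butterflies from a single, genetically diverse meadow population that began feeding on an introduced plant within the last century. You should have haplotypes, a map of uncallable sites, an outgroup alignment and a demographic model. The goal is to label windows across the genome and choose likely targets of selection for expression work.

1. Define nine training classes. Keep neutral, hard, soft, hard-linked and soft-linked, then add partial hard, partial soft and one linked class for each. No other choice here matters as much. After a recent host shift, many favored alleles may be short of fixation. Without the additions, most partial hard sweeps are reported as linked and few as soft, even at the exact target, probably because they look like the shoulders of completed sweeps.

2. Generate about 2,000 replicates per class from our demographic model. This helps the network distinguish selection from population history.

3. Divide each replicate into 11 subwindows. Place the selected site in the sixth, or randomly in one of the others for linked classes, so that targets can be separated from their neighbors.

4. Sample final frequencies for partial sweeps uniformly from 0.20 to 0.99, and initial frequencies for soft sweeps up to 0.20. Real loci will be caught at many stages.

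5. Impose the uncallable-site map and our estimated mispolarization rate. Otherwise, technical artifacts may be read as biology.

6. Combine diversity, frequency-spectrum and linkage statistics with iHS and SAFE summaries. By itself, iHS gives poor positions. Both scores require phase, so if phasing fails, evaluate an unphased feature set by simulation.

7. Normalize each statistic across subwindows, stack related statistics together and fit a convolutional network. This layout exposes the shape of the footprint.

8. Tabulate true against predicted classes on reserved replicates, without merging types or positions, and repeat for a five-class network. Not every lab sees the same benefit, so confirm ours. Expect about three in four partial hard sweeps to be found, with similar accuracy on the original categories. Partial soft sweeps remain harder, and very low diversity weakens performance.

9. Examine adjacent windows and consider introgression or balancing selection before ordering assays. Calls can be slightly displaced, and both processes can imitate partial sweeps.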